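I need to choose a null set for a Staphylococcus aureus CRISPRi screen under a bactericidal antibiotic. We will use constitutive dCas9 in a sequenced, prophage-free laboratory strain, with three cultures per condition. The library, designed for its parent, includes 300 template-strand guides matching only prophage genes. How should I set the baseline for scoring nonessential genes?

Those 300 are convenient, though I hesitate to equate "weak" with "absent". A trace of function can have a visible effect, as when a leaky promoter in a self-removing yeast marker probably causes cells to discard their resistance early. Template-strand guides do repress a little, enough at ribosomal genes to favour antibiotic survival and lift a baseline.

For that to happen, dCas9 must have a gene to bind. These guides match only prophage DNA, and my host has none. With no target there is no residual knockdown to magnify, and their strand label means nothing. In this strain they are ordinary non-targeting guides.

I'll use them as the null in the usual way. For each gene I'll average log2(stressed/untreated) over its coding-strand guides, subtract the mean of the 300, and divide by their standard deviation.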